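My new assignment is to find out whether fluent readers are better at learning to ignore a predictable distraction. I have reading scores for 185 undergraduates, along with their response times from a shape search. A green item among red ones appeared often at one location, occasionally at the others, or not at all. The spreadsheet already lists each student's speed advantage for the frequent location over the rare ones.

I should adjust for capture and recheck reliability without extreme students. Those who are distracted most have most to suppress, so the listed advantage could track reading through distractibility alone.

I'll compute capture as rare-location minus distractor-absent time, recompute the advantage from separate rare-location trials, and correlate it with reading while controlling for capture.

A handful of students can also prop up reliability. I'll flag bivariate outliers in odd-versus-even scores using robust distances, then report reliability and the raw and adjusted correlations with and without them. Unless the association survives both checks, I won't attribute it to learning.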